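Wheat lines are rejected when bunt fungus spoils over 10% of their heads. Some cross that limit in greenhouses yet pass outdoors, probably because artificial chilling impairs their resistance.

Likewise, drugs paralyse cultured heartworm larvae at concentrations that host-reared larvae shrug off, probably because culture produces feeble worms. Both tests make the organism look more defenceless than it really is.

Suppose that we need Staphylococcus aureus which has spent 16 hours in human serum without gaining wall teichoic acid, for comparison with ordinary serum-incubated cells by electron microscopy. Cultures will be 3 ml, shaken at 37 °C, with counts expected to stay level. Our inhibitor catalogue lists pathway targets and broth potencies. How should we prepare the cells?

Choosing from that catalogue means trusting results from artificial conditions. Broth, like the greenhouse and the larval culture, may overstate susceptibility, leaving us photographing supposedly blocked cells that have gained polymer anyway.

Which compounds fall short has to be measured. In serum, the export inhibitor targocil leaves D-alanylated polymer elevated even at 128 µg/ml, whereas inhibitors of the opening step, TarO, prevent its rise. The difference is unexplained.

1. Incubate separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, alongside broth and serum-only controls.
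2. Confirm unchanged viable counts.
3. Extract equal cell numbers, measuring polymer by alcian blue gel and D-alanine enzymatically.
4. Image only preparations for which (inhibitor − broth)/(serum − broth) is near zero on both measures.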